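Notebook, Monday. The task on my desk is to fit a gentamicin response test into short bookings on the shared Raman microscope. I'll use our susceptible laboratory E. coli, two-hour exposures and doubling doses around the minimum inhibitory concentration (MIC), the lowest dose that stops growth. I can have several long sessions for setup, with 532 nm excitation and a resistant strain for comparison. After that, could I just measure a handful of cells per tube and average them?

I need to see the cells separately before settling on that. Gentamicin pushes spectra from a susceptible laboratory E. coli strain in opposite directions, and near the MIC about half barely differ from untreated ones. My handful could contain two cells that offset each other and several that add nothing.

I'll spend the long sessions collecting about 50 cells per dose, near and above the MIC, plus 50 untreated cells each day. I'll take off glass and fluorescence background, normalise over 650–1750 cm⁻¹ and subtract that day's control mean from each spectrum. Then comes the deciding step, a plot of treated and control cells on the first two principal components for every dose and day separately.

One tail with a clear mean would let me try averaging first. No movement would send me to check the signal and plate for drug activity. Two tails would mean trying a vote.

For that I need a library of control-subtracted spectra from the susceptible strain, at 532 nm and 15 seconds per cell. Untreated cells get the label "no effect", and cells at inhibitory doses get "effect". I'll train a radial-kernel support vector machine on the whole spectra. A short booking then needs five treated cells and five controls per call, with three "effect" labels carrying the vote. Along the doubling series, I expect the flip around the MIC and the shakiest calls just beneath it, and I'll check the position against growth.

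I can't assume the vote is more accurate than the mean, so I'll reserve whole days, with the resistant strain included, to compare them.

My benchmate asks, "Does anyone actually know why cells from one tube go different ways?"

I don't have an established explanation to offer, and the plot won't supply one. Cancellation follows from the opposite signs, whatever the biology. I'll book the setup sessions and use whichever method makes more correct calls on the reserved days.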